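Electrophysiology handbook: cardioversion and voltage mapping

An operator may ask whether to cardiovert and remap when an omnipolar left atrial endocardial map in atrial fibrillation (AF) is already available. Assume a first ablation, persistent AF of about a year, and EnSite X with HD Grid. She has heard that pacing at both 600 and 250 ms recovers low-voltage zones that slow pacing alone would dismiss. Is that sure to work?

Yes, for most zones, provided fast pacing captures without restarting AF. Roughly nine of every ten lost at 600 ms return at 250 ms.

1. Cardiovert before ablating, because classification requires pacing.
2. Make bipolar maps at both rates with 1:1 capture. Leave catheter, settings and pacing site unchanged to isolate rate.
3. Log zones below 0.5 mV at 600 ms as fixed, those low only at 250 ms as functional, and those normal at both as unconfirmed.
4. Since rate dependence does not prove fibrosis, report functional zones under their own heading.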